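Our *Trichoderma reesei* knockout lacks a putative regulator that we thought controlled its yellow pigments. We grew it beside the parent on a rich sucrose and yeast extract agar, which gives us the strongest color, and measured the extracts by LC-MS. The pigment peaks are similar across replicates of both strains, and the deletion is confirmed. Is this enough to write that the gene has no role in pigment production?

So far you can write that the gene is dispensable on that agar. A very productive medium can sometimes keep a pathway running without its usual regulator. For instance, *Aspergillus niger* needs LaeA to produce asperrubrol, atromentin and JBIR86 on Czapek yeast autolysate (CYA) agar, yet makes all three without it on yeast extract sucrose agar. Evidence beyond that species is thin, so you will have to test whether anything similar happens in yours.

Plate both strains in parallel on your current agar and on leaner ones, such as CYA and a minimal agar that supports their growth. Match the inoculum, lighting, temperature and harvest day, and note growth and pH. Extract equal numbers of plugs, confirm that the parent still makes the pigments, and compare the strains separately on each medium.

A loss confined to leaner agar suggests a conditional requirement, which you should verify with an independent knockout. A medium where neither strain makes pigment cannot answer the question. If production matches throughout, report independence under the conditions you tried.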